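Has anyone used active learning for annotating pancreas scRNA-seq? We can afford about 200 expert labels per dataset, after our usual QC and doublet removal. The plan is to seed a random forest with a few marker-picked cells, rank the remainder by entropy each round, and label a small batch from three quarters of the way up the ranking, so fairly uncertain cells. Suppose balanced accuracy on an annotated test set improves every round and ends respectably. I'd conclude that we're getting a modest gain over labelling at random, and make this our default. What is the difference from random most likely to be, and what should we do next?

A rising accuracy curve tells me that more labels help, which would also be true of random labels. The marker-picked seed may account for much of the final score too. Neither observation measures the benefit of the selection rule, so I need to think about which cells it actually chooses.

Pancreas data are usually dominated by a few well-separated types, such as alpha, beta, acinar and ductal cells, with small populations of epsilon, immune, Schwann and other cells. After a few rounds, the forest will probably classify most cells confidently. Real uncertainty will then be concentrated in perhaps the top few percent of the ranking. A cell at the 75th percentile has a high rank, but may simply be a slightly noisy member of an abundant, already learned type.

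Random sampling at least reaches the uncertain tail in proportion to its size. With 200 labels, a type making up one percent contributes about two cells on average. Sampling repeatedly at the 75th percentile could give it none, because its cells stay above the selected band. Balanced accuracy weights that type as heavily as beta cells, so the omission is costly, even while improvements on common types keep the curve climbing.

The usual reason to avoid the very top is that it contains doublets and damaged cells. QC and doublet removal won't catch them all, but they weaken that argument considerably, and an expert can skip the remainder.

So is this rule really halfway between random and maximum uncertainty? That assumes a label's value rises smoothly with its rank. If the value sits mostly in the tail, random batches put about 50 of your 200 labels in the top quarter and also cover the whole population. Your narrow band gives up both benefits.

I therefore expect sampling at the 75th percentile to do worse than random, even with a curve that rises every round. The skipped tail is a plausible explanation rather than a tested one, and I can't put a size on the loss.

Keep removing doublets beforehand, then label the ten highest-entropy cells each round and retrain. Before making that the default, replay it against random selection on annotated data, with identical seed cells and budgets over about ten splits. A consistent lead in held-out balanced accuracy would justify adopting it, while a tie or a loss would mean that it saves you no labels in this tissue.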